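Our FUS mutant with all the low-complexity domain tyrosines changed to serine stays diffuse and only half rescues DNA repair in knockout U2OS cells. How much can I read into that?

You can conclude that the tyrosines are needed for full FUS function in your repair assay, provided the mutant is nuclear and expressed at wild-type levels. You can't yet blame the loss of condensation, because those residues also support binding to partners such as RNA polymerase II, and the added serines may change phosphorylation in a domain already targeted by DNA-PK and ATM. The remaining activity suggests that visible condensates aren't essential for some repair, although clusters below the resolution limit could persist.

First make sure that half is a solid number. Compare parental, empty-vector knockout, wild-type rescue and mutant cells in at least three independent experiments, with expression near endogenous levels. A doxycycline titration is useful, since overexpression can hide a defect. If you score gamma-H2AX or 53BP1 foci, sample around 1, 4 and 24 hours after damage to separate delayed from failed repair. Gate on nuclear FUS intensity and cell cycle stage, and confirm with a comet assay, because FUS can affect focus formation itself.

The most informative quick experiment is laser microirradiation, imaging every few seconds for five to ten minutes, with a PARP inhibitor as the negative control. Recruitment depends largely on the RGG regions binding PAR, so the mutant may still arrive. Weak accumulation would suggest a defect in assembly or retention, whereas normal accumulation points to a later step. Skip Hoechst presensitisation if you can, as it changes the damage you make.

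To test condensation itself, make a graded series with roughly a quarter, half and three quarters of the tyrosines replaced, evenly spaced, and see whether repair tracks assembly. The mildest variant that stays diffuse matters most, because if it repairs normally, the full mutant's defect probably reflects the tyrosines' other jobs. Then fuse an unrelated condensing domain, such as the DDX4 disordered region, to the full mutant. Recovery of both condensates and repair would be good evidence. If only condensates return, compare partners by co-immunoprecipitation. For now, I'd write that the substitutions impair both visible condensation and repair.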